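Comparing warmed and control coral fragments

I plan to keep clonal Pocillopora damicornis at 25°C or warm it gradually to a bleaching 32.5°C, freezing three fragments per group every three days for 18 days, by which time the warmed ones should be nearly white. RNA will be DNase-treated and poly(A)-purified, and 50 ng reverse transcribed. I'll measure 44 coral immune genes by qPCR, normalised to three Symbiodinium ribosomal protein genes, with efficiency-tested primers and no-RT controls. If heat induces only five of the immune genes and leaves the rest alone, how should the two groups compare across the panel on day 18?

Your comparison depends on the reference transcripts staying constant relative to coral RNA, and these ones belong to the symbiont. Bleaching is largely the loss of Symbiodinium, so a nearly white fragment will contain far less of their RNA. Poly(A) purification captures both coral and algal messages, and loading a fixed 50 ng does not restore their proportions. Efficiency tests and no-RT controls will not reveal this, and the three references will look reassuringly consistent because they fall together.

The distortion should be large. If the symbiont-to-host RNA ratio drops by 80 to 95%, a rough range for severe bleaching, an unchanged coral gene will appear about 5 to 20 times higher. Some paling can reflect pigment loss from retained cells, but even a halving of symbiont RNA would create a false twofold induction.

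On day 18, you should therefore expect essentially all 44 genes to look upregulated in the warmed group. The 39 unchanged genes will share roughly the same apparent increase, and the five induced genes will sit above them by their true fold changes. That offset will grow over the time course as bleaching advances, mimicking a broad immune response. Normalise instead to several coral reference genes with host-specific primers, checked for stability under heat. If only five genes really respond, the panel median would also serve. You should then see five genes raised and 39 near a ratio of one, and you can keep the Symbiodinium assays as an indicator of symbiont loss.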